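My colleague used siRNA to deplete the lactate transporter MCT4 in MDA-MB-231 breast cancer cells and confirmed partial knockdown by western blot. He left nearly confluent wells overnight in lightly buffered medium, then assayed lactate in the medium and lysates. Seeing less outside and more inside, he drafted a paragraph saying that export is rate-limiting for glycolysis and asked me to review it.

The claim may be right, but these observations cannot establish it. A blot does not measure permeability, and retained lactate can be the very thing that keeps efflux going. Meanwhile, crowded wells acidify their medium and, in turn, their cytoplasm. Even a small drop in intracellular pH (pHi) slows glycolysis.

I recommend repeating the experiment with matched densities and strong buffering, recording pHi and medium pH, and comparing output slopes after any lag over about 16 hours. To obtain permeability, equilibrate cSNARF1-loaded cells in 30 mM lactate for five minutes and remove it quickly. Multiply the initial alkalinisation rate by separately measured intrinsic buffering capacity, then divide by [H⁺]in × 30 mM × 10^(pHi − loading pH).

Keep the claim if flux falls in proportion to permeability while pHi holds. If pHi drops, vary medium pH in control cells to see whether acidity alone explains the loss.

Findings differ between laboratories. Breast cancer and osteosarcoma lines can show lasting decreases, whereas pancreatic lines can largely compensate. Check tolerance to added lactate too, since it inhibits glycolysis in mouse T cells.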